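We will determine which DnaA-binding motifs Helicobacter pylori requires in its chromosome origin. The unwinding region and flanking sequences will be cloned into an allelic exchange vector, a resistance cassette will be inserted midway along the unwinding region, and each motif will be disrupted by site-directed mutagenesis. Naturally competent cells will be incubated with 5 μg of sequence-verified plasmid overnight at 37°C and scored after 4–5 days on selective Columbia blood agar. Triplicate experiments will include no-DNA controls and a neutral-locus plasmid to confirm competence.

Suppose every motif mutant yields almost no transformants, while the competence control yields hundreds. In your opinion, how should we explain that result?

Let's draw what a successful recombinant would inherit. Marked allelic exchange was built for genes and sites that tolerate an insertion, and it assumes the marker itself is harmless. Here we are putting roughly a kilobase into the middle of a short, AT-rich stretch that must melt at the right position relative to bound DnaA and then receive the helicase. That splits the element and moves half of it far from its partner sites. The insert is many times longer than the region itself, so we should expect it to cripple the chromosome's only origin, even with every motif intact.

Now we add the controls. Hundreds of neutral-locus colonies show that uptake, recombination and selection work, but say nothing about whether this marked origin is viable. And if the cassette were harmless, we would expect some colonies even for essential motifs, from crossovers that bring in the marker without the mutation, especially for more distant motifs.

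So we should attribute the uniform failure most probably to the shared cassette insertion, and we cannot call any motif essential. The same construct with wild-type motifs should fail too, which we can test directly. We should then move the cassette outside the origin, clear of dnaA and its promoter, confirm that this parent transforms well, and rebuild the mutants, sequencing transformants to check that each mutation came in.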